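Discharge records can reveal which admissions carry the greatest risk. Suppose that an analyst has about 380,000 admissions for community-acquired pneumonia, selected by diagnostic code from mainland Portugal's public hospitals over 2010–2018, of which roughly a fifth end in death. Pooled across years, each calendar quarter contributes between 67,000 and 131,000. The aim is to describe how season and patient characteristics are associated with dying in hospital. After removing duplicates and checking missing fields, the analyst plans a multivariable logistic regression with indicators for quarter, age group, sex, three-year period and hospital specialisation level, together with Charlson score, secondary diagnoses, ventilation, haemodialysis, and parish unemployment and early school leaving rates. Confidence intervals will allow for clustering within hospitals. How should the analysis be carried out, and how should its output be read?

With roughly 76,000 deaths and at least 67,000 admissions per quarter, I have ample information for this model. Could choosing logistic regression itself create a seasonal difference? Quarter enters as indicators, so no seasonal shape is imposed, and at risks near 20%, logit, probit and log models should rank the quarters alike. A reversal would need strong interactions or a negligible difference to begin with. The scale does affect the wording, since an odds ratio of 1.20 at a 20% baseline means a risk of about 23%, or a risk ratio of 1.15.

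I also wonder about ventilation and haemodialysis, which often follow deterioration. Adjusting for them could absorb part of a seasonal difference in severity. That is acceptable for a descriptive aim, and fitting the model with and without them will show how much it matters.

I would go ahead as planned. I would tabulate crude mortality by quarter, choose clear reference categories, check that secondary diagnoses do not duplicate Charlson components, allow curvature in continuous predictors, and fit the model with hospital-clustered intervals. After checking calibration, I would report adjusted odds ratios alongside standardised risks and absolute differences, judging them by size because even small effects will be significant.

I would read the results as associations with dying in hospital among people admitted with coded pneumonia. The quarter with the most deaths need not have the highest risk per admission, ventilation marks severity rather than demonstrating harm, and parish rates describe areas rather than individuals.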